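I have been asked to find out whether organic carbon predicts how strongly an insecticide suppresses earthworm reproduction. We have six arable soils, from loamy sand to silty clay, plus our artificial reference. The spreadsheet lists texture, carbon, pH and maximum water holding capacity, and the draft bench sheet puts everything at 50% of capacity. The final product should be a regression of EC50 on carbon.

My slope could confuse carbon with drought. The 40–60% convention works for artificial soil, but that silty clay might sit around −1,600 hPa even at 60%, dry enough to halt cocoon laying.

I need equal suction before I need a regression. I'll measure retention curves, find the reference's suction at 55% of capacity, probably near pF 1.6 (−40 hPa), and water every soil to that point. If that takes 65–80% of capacity, I'll accept and record it. The target isn't a proven optimum, so I'll check that the controls breed comparably before fitting anything.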